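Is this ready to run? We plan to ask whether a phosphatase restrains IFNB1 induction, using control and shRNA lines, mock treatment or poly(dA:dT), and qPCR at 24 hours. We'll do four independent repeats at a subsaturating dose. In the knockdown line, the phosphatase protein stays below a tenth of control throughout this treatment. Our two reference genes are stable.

Best answer. The thing to ask of any depletion followed by a challenge is whether the depletion survives it, because groups that become alike can give a false negative. Poly(dA:dT) can restore an shRNA-silenced transcript within 24 hours without changing it in controls, so resting validation alone would leave a null result ambiguous.

For that to mislead you, however, the protein would have to come back, and yours stays depleted for the whole stimulation. So yes, run it as written, and test the shRNA-by-stimulus interaction on IFNB1 ΔCq. If the lines respond equally, rebound isn't the explanation. Consider redundancy, pathway bypass or a true lack of effect.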